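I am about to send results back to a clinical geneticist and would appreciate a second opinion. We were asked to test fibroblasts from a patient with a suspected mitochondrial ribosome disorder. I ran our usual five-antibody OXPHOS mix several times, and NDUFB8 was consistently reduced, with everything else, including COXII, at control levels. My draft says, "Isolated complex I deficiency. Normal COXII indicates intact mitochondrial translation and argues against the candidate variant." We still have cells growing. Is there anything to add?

Please hold the report, because neither sentence follows from that blot. COXII (MT-CO2) can look normal in these cells despite real complex IV deficiency and severe disease. Its accumulated level also does not measure translation, which requires pulse labeling.

First, send cells for respiratory chain enzymology and blot for the nuclear-encoded subunit COX4. Use a second membrane, or another host species and fluorescence channel, to distinguish it from NDUFB8. Choose something other than COX4 as your loading control.

If activities of complexes I and IV are below their reference ranges, report a combined deficiency. Consistently low COX4 shows reduced complex IV abundance. Clearing that complex requires normal activity plus several normal subunits, and even then muscle could differ. Do both tests, since the evidence is too sparse to guarantee that COX4 catches every case.

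Next, consider proteomics to detect shifts across whole complexes, and test whether wild-type cDNA narrows the gap between patient and control cells while empty vector does not.

Meanwhile, tell the geneticist, "NDUFB8 is reduced, complex IV status is undetermined, and the variant remains a candidate."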